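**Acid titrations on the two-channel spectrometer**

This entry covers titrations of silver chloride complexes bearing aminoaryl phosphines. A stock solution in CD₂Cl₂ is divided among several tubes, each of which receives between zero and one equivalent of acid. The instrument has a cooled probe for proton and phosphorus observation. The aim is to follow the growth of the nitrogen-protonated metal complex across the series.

Triflic acid is the customary titrant, but here it can produce AgCl and a phosphonium salt despite cooling, so the series would track metal loss. HBF₄ is untested but probably behaves similarly.

1. Titrate with 4 M HCl in dioxane, using 0.25 µL per µmol for one equivalent. Its chloride apparently keeps silver on phosphorus as a soluble dichloroargentate zwitterion.
2. Dose each tube in a dry ice bath and load it at −70 °C, because the product is thermally fragile.
3. Warm unresolved samples to −60 °C, then −50 °C. Silver coupling may emerge only just below decomposition, so treat −50 °C as the ceiling.
4. Keep proton decoupling on for ³¹P. Both Ag–P and P–H splittings can approach 500 Hz, and only the silver splitting survives.
5. Check for N–H near 10 ppm and measure conversion from proton integrals, since protonation may be incomplete.
6. Rerun one tube to test stability for each new complex. Experience is limited to one ligand, and the dichloride assignment depends on calculations.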